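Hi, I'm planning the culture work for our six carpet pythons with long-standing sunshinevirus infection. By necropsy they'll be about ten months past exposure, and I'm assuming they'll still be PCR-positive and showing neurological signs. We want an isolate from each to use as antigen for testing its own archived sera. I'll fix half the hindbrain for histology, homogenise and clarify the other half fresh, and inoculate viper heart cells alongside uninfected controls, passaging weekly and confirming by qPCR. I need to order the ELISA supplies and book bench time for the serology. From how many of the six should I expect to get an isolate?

Sunshinevirus grows in viper heart cells, so the cell line doesn't worry me. Fresh tissue avoids freezing losses, and the hindbrain is a sensible place to find viral RNA. Toxicity from brain homogenate should be manageable with dilution and a medium change.

But a clarified homogenate only works if the tissue contains free infectious particles. That is reasonable in acute disease, whereas these snakes will have been infected for ten months. PCR positivity shows that RNA persists, and neurological signs can reflect old damage or continuing inflammation. Neither tells me that virions are being made.

Sunshinevirus is a relative of the paramyxoviruses, which makes me think of measles in subacute sclerosing panencephalitis and distemper in old dog encephalitis. In those chronic brain infections, viral RNA and antigen can be abundant while ordinary isolation fails. Measles in particular accumulates defects in assembly and spreads directly between cells. If sunshinevirus persists similarly, homogenising would destroy the living cells that offer the best chance of rescue. Antibody in the tissue could also neutralise what little free virus remains. Weekly passage would probably overcome neither problem, and leftover inoculum RNA could make early passages look positive.

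I am reasoning by analogy, so I can't be certain, but I think failure is more likely than success in each animal. Because all six share the same duration and method, they could easily fail together.

I would plan for no isolates and treat one or two as a bonus. Order the ELISA supplies and book the bench around antigen from the original exposure stock or an existing isolate, with uninfected cell antigen as the control, since polyclonal sera should recognise it well. If individual isolates still matter, reserve a little viable hindbrain before homogenising and cocultivate it with the viper heart cells, without making the serology wait for the result.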